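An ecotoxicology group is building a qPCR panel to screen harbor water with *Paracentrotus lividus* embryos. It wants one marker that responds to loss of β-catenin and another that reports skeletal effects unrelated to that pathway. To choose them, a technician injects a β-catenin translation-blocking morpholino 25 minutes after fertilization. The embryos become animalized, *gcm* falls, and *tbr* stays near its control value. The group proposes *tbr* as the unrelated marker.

**1. Does the result justify that choice?**

No. Fertilization launches a burst of β-catenin translation, and a morpholino stops only further synthesis. Around 20 minutes' worth is enough to bring skeletogenic transcripts, including *tbr*, to approximately normal qPCR levels. The gene still depends on β-catenin, so a pollutant that destroyed the protein could lower *tbr* and be misclassified.

**2. Why are animalization and reduced *gcm* insufficient reassurance?**

Normal development and *gcm* activation require hours of production, so both fail whether or not the first burst escapes. They show that the reagent worked, but cannot show that it arrived early enough for *tbr*.

**3. How should the marker be tested?**

Inject unfertilized eggs, then fertilize them alongside controls and siblings to be injected at 25 minutes. Measure both genes at about 10 hours. Expect *gcm* to fall in both knockdowns and *tbr* to disappear only after egg injection, which disqualifies it. Keep the later group because the short window rests on limited light-release evidence and needs checking with direct injection at the group's culture temperature.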